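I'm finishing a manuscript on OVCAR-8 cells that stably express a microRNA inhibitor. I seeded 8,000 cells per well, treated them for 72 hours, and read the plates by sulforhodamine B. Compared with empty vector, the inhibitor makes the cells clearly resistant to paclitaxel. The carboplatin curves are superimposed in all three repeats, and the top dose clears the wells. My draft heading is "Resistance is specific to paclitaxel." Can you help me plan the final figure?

Superimposed curves like yours can arise in two ways. The lines may be equally sensitive, or the plates may have been fixed before their fates diverged. Carboplatin forms DNA adducts slowly, and arrested cells may stain for days before dying. Resistance as large as tenfold can go unseen. The evidence is limited and the explanation untested, so check directly in your cells.

Your repeats would all share this bias. Cleared wells at the top dose say little about delayed death at lower doses, and the paclitaxel result validates the schedule for paclitaxel alone.

1. Run carboplatin for 72 and 120 hours in parallel, with matched vector cells, in at least three independent experiments. Your heading depends on this comparison.
2. Reduce seeding to about 2,500 to 5,000 cells per well in 96-well plates, and verify that untreated cells grow to the end. Fix an additional plate when you dose.
3. Add dilutions at the bottom of the series, since the later IC50 will probably be lower.
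4. Normalize each line to its own untreated wells at each time. Calculate IC50(inhibitor)/IC50(vector) per experiment, find the mean and confidence interval of the log ratios, and back-transform them.
5. Test whether growth differences explain any late gap by comparing GR = 2^[log(T/T0)/log(U/T0)] − 1. Here T is the treated signal, U the untreated signal, and T0 the signal at dosing.
6. If the ratio moves with time, confirm it by PARP and caspase-3 cleavage at 120 hours, or by colony formation after washout. An arm washed at 72 hours and read at 120 helps distinguish longer exposure from later readout.

Show both durations in the figure and label every ratio with its time. If both pairs of curves overlap, report no detectable effect across those durations. Meanwhile, drop "specific" and state that no carboplatin difference was detected at 72 hours, with longer exposures untested.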